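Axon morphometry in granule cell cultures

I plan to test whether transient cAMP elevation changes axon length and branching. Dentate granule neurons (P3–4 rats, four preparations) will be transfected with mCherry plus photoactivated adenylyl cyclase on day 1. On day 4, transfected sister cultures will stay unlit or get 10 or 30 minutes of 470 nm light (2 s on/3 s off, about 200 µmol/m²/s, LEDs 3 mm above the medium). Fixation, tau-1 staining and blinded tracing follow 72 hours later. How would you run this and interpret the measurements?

Let's follow the light through everything besides the cyclase. At 470 nm we have roughly 5 mW/cm², so our 40% duty cycle delivers about 1.2 or 3.7 J/cm². Plastic and mCherry absorb little of this, but riboflavin in the medium can generate oxidants, especially with HEPES. To mislead us, that single modest exposure would have to reshape axons three days later. In antioxidant-supplemented medium we'd expect a small effect, more likely stunting growth than promoting it.

Next we consider LEDs sitting 3 mm away. The light averages only about 2 mW/cm² and mostly passes through, so appreciable warming would have to come from the housing. A probe in a spare well checks that.

We can therefore run this as planned, shielding cultures from stray light and including lit and unlit mCherry-only wells to confirm the attribution. We'd trace mCherry-filled, tau-1-positive axons for primary length, total length and branch number, comparing within each preparation. We'd expect longer, more branched axons, most clearly after 30 minutes, with little change from light alone. That pattern supports a lasting effect of transient cAMP elevation, and branches per unit length tells us whether branching rose beyond what elongation explains.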